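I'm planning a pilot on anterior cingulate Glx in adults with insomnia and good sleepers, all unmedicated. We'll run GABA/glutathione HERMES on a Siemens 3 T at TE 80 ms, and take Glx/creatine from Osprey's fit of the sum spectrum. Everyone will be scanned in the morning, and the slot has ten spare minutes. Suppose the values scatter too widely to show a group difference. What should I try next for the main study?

Most people would blame sleeping tablets for the scatter, but your participants take none.

I would look instead at the fact that you are fitting a faint signal in a crowded spectrum. When neighbouring signals are hard to tell apart, the share assigned to each can shift with peak width, and differences in data quality then pass for differences between people. That is probably what happens to Glx at 80 ms, although the explanation is untested. You could end up calling your sleepers biologically diverse and missing a real effect.

Despite using every transient without subtraction, the sum can give more variable Glx in adults than the GABA difference spectrum, which also uses every transient. In the cingulate, expect between-subject coefficients of variation (CVs) near 20–25% for the sum, 10–17% for the difference and 6–8% for short-TE PRESS. Neither HERMES estimate reliably puts people in the order that PRESS does, and rescaling won't repair that.

Other labs' results are mixed, so fit both pilot spectra and, with group labels hidden, calculate each one's CV and correlation with linewidth. Extra spread in the same people suggests measurement noise. Then spend your spare minutes on short-TE PRESS in the same voxel, and make that the main study's primary Glx measure.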